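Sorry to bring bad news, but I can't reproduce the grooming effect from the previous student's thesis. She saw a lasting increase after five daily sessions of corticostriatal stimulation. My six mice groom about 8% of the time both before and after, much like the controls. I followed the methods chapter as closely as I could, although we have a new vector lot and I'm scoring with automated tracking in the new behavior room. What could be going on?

My first suspect is the scoring, since trackers often confuse grooming with sitting still. In order, I'd check these:

- Hand-score a few before and after videos blind, and run her old videos through your tracker if available. If the scores disagree, retrain it or score manually.
- The new lot may express weakly. Compare titer, terminal fluorescence and fiber placement with hers, measure power at the tip, and confirm activation with recordings or c-Fos before adjusting the dose.
- The new room may mask the effect. Match her lighting, time of day, habituation and delay after stimulation.

If those pass, ask her what the chapter left out and repeat with a cohort sized for a smaller effect. Six mice could miss it, or the original may be overestimated, so there's no need to apologize.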